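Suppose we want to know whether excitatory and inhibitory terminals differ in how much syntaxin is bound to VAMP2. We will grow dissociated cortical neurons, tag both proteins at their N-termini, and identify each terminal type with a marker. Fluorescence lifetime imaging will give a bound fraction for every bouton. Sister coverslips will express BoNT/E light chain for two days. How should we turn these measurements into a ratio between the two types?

Start with what each sample contains. An untreated bouton reads U = b + S, where S is true binding and b is whatever the fit returns without FRET. A bouton with no acceptor reads D = b.

BoNT/E cleaves SNAP-25 and stops the exocytosis that supplies post-fusion complexes, so shaft FRET vanishes. Cortical boutons nevertheless stay about 12–16% bound, against a normal 30–35%. A treated bouton therefore reads T = b + R, with a substantial remainder R.

It follows that U − D = S, whereas U − T = S − R. Subtracting the treated sample discards nearly half the signal. It can also distort your ratio, because R need not be the same share of binding in both terminal types.

For each type, measure U, T and D, matching acceptor expression between U and T. Report T − D as toxin-resistant FRET. It survives a release block, so it cannot rank terminals by readiness, and it does not prove that the complexes are binary.

Use donor-only boutons as zero, and divide excitatory U − D by inhibitory U − D.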